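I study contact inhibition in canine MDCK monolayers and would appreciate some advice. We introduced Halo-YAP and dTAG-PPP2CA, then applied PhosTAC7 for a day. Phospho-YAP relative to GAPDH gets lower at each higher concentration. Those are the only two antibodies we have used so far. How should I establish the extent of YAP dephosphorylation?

A phospho-band weakens when protein loses phosphate or when cells lose that protein. Chloroalkanes like PhosTAC7 can deplete some Halo fusions, so check whether yours is one. Blot total Halo-YAP, then calculate total/GAPDH and phospho/total at every dose. Compare monolayers expressing equal amounts of active PPP2CA, inactive H118Q and dTAG alone. Credit only a compound-induced phospho/total decrease that needs active enzyme. If YAP merely disappears in all three, retag it with bromoTAG and test non-covalent BDPIC under the same controls. A different bridge can let the same phosphatase succeed.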